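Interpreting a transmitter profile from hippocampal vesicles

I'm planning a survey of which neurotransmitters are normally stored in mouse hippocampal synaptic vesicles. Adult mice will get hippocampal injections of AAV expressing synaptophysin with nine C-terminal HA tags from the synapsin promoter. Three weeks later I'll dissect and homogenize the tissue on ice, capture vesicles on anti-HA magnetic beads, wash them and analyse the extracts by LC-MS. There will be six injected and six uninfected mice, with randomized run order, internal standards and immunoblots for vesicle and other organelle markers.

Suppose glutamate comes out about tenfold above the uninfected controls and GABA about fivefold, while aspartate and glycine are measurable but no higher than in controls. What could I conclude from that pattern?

Your LC-MS signal reflects whatever remains with the washed beads, including vesicle contents, adsorbed metabolites and material in other captured membranes. If the vesicles held no transmitter, all four amino acids should sit near the uninfected level. If tagged beads simply carried more cytoplasm, aspartate and glycine should rise along with glutamate and GABA. Their flat values, especially for abundant aspartate, argue for selective storage, provided your blots show vesicle enrichment with little organelle contamination.

Extra tagged synaptophysin could alter vesicle trafficking or filling. To change the qualitative answer, though, it would have to make vesicles acquire a transmitter they normally exclude or selectively lose one they normally store. Specificity comes from the vesicular transporters, and strong glutamate and GABA enrichment would show that loading still works. Modest changes in amount are possible, but a different transmitter profile is unlikely.

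The negative results are limited by background. A small vesicular pool could disappear beneath nonspecific binding, or leak out during washing. This matters particularly for glycine, which shares GABA's transporter and could occupy a minority of vesicles. You are also mainly sampling neurons transduced near the injection, so distant cholinergic and monoaminergic inputs may be poorly represented.

You could conclude that vesicles from the transduced hippocampal neurons store glutamate and GABA, as expected for a mixture of excitatory and inhibitory terminals, with no detectable vesicular enrichment of aspartate or glycine. That argues against either being a major stored transmitter in this population, while leaving room for small pools. The tenfold and fivefold values do not mean there is twice as much glutamate as GABA, because each is relative to its own background. Comparing amounts would require calibrated, background-subtracted measurements, and the pooled extract cannot tell you whether both occupy the same vesicles.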